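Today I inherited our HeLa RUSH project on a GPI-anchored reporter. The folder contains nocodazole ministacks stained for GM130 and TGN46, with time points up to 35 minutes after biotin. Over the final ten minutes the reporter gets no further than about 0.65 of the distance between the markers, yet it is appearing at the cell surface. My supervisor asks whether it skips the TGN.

Most people would measure more stacks first, but cis and TGN pools would still average to a false trans position. My priority is a later endpoint, an hour or beyond, once the ER has cleared. Alongside that, I'll use immuno-EM to see whether the 35-minute signal splits into two pools. I'll also test whether a soluble furin-site counterpart is secreted cleaved while remaining mostly intact inside. For now, TGN passage is likely but untested. Other groups' results conflict, so these checks must agree for our reporter before I claim it.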